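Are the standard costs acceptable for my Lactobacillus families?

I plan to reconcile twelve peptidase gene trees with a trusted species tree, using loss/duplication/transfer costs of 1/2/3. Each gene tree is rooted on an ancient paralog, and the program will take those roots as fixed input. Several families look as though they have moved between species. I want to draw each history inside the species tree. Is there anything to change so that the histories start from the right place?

You can keep 1/2/3.

The costs matter for root accuracy when reconciliation is asked to choose the root. In that job, the program tries the possible positions and keeps whichever needs the cheapest set of events. In simulated prokaryotic families, raising the transfer cost from 3 to 5 makes that choice more accurate. Heavy transfer also pushes the chosen roots toward the tips, which is why such families are better rooted from branch lengths by minimal ancestor deviation.

Your roots come from ancient paralogs and enter the program already fixed. It is never asked to choose among positions, so no cost setting can move them, however often the peptidases have been transferred. Rooting accuracy gives you no reason to alter the costs or add another rooting method.

Different costs could change the events drawn below each root, but it is not established that the higher transfer cost improves event counts. Run the twelve reconciliations as planned, and state the costs and the source of the roots in your figure legend.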